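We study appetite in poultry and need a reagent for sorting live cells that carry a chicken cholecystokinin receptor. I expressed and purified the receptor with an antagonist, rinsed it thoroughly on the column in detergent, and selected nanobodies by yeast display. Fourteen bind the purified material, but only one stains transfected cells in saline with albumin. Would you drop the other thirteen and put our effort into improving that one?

Dropping them now could throw away usable surface binders. A nanobody may touch both the receptor and a drug in its pocket, and bind poorly to the receptor alone. Thorough column washing does not rule out selecting such clones.

Retest all fourteen with vehicle, your original antagonist, an agonist, and two more antagonists of different size and substitution. If cells are scarce, keep the first two conditions.

Give the cells 10 µM ligand for 30 minutes at 4°C, then add an equal volume of 500 nM nanobody for an hour. Maintain 5 µM ligand in every later solution, including the one on the cytometer. That gives about 99% occupancy or better only if Kd is 50 nM or less, so check affinities at the chicken receptor and use more where needed.

Gate on a separate surface tag, and look for fivefold staining over receptor-negative cells given the same drug. Try clones that remain negative on permeabilized cells. A drug-dependent clone could still serve for sorting, provided your later experiments tolerate the drug exposure.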